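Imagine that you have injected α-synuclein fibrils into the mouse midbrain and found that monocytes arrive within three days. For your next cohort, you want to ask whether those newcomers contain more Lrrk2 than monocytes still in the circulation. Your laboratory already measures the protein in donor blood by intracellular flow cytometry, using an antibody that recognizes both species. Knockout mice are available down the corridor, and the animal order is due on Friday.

Put Lrrk2 BAC transgenics, JAX 012466, on that order. They overexpress the unmutated mouse protein from its own promoter, bringing their macrophages to about human levels.

Why not use ordinary mice? Their cultured macrophages contain around fivefold less than ours do, so a stain that works beautifully on donors may look identical in wild types and knockouts. You could spend months trying clones when the likely trouble is too little protein.

Run knockouts every time, and bring along a few nontransgenic littermates. This approach has only a small evidence base, so check it on spleen while titrating Alexa Fluor 647-conjugated c41-2. If transgenics alone rise above knockouts, native Lrrk2 is below detection. If nothing rises, fix your staining.

Now collect blood and perfused midbrain at 72 hours. Gate CD11b-positive, CD45-high, Ly6G-negative cells, keeping both Ly6C subsets. Subtract each population's knockout median from its transgenic median, tissue by tissue, and compare brain with blood within each mouse. When you publish, say that you measured overexpression, because extra Lrrk2 may change how cells behave.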